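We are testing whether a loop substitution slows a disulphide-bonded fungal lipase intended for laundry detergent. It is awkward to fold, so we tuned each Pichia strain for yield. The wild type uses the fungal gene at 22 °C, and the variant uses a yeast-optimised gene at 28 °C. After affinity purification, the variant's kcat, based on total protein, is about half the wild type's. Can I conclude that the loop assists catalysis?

Rebuild the variant in the wild type's gene, altering only the mutated codon, and express both at one temperature with identical induction and purification. Codon choice and temperature can move apparent kcat severalfold without any amino acid change, probably because impaired molecules survive purification, even on active-site resins, and count as enzyme. Your twofold gap could arise that way. The evidence comes from one protease made in bacteria, so check your wild type at both temperatures. Implicate the loop only if the matched difference exceeds the scatter among independent preparations.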